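A bright far-red band in an antibody-stained mouse inner ear looks like a discovery. Yet if the specimen has spent weeks in the clearing solvent dibenzyl ether, the band may be a pigmented tissue that has begun glowing, for unknown reasons.

Insect anatomists face a related trap. The rubbery protein resilin fluoresces blue, but so does the cuticle surrounding it, so measuring everything blue tends to exaggerate the rubber. Both instruments lump the sample's own light with the target's, and that extra light needn't hold still.

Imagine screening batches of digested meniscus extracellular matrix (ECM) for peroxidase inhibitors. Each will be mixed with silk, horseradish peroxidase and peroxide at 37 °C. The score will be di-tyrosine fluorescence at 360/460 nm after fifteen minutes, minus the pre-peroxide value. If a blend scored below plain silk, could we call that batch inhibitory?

ECM glows alongside the crosslinks as cuticle does alongside resilin, and changes with treatment as the ear does. Its particular habit, though, is to darken for about ten minutes under enzyme and peroxide, more deeply with more peroxide. A harmless batch could thus be rejected, and neither the starting value nor a peroxide-free control would reveal why.

Run each batch alone with both reagents, reading at least every five minutes. Zero it at its lowest point, and compare the blend with the silk and ECM gains combined, which needn't match exactly. If adding ECM's initial drop to the blend's fifteen-minute score removes the shortfall, report inhibition as unresolved.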